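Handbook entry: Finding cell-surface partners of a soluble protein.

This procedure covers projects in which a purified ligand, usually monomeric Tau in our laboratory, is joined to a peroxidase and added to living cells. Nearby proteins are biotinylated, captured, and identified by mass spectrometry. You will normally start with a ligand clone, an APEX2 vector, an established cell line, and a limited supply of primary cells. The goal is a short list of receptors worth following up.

1. **Put APEX2 on Tau's C-terminus, and build the reverse fusion for comparison.** The disordered N-terminus looks harmless because it lies far from the heparin-binding repeats, but this 27 kDa enzyme can abolish cell binding when placed there. It probably hides a membrane-binding region. For other ligands, review the known roles of both ends, since the preference may be reversed.

2. **Purify both fusions and unfused APEX2.** The last shows how much sticking the enzyme contributes.

3. **Titrate all three at equal molarity on the established line.** This saves primary cells. For Tau, use doses below and above 200 nM in serum-free medium for 30 minutes at 4 °C, then wash cold. Chilling limits internalization.

4. **Immunoblot retained protein beside the inputs.** If you read peroxidase activity, divide by each preparation's specific activity, because a dead enzyme can resemble a ligand that never bound.

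5. **Calculate net binding = fusion signal − free enzyme signal at every dose.** Keep the orientation that rises. A single flat curve suggests tag interference, and you should not count on a flexible linker or more protein to cure it. If both are flat, try untagged ligand before declaring that the cells have no sites.

6. **Label with the accepted fusion, biotin-phenol, and peroxide.** Select proteins enriched over free APEX2, which accounts for nonspecific labeling.

7. **Verify candidates independently.** Proximity does not prove binding, so use co-immunoprecipitation with enzyme-free ligand, binding to purified ectodomains, and knockdown followed by an uptake assay. Test heparin competition too, as dependence on heparan sulfate varies among cells.

The Tau default rests on limited evidence involving APEX2 and full-length monomer, and masking has not been shown directly. Repeat steps 2 to 5 whenever you change the tag, linker, or aggregation state.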